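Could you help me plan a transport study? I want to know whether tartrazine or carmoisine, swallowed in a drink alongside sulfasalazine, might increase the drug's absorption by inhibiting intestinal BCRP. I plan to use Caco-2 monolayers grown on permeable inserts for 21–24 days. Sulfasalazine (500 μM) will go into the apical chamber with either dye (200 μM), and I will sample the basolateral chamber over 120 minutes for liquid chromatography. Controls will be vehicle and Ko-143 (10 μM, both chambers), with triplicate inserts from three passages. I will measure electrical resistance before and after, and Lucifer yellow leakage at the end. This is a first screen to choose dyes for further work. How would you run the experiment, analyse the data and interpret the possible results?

Consider what the cell experiences. Sulfasalazine enters across the apical membrane, and BCRP returns much of it to the donor chamber. The dyes arrive at the same face, but as charged sulfonates they enter poorly and may barely reach BCRP's inward-facing binding cavity. Could apical-only dosing therefore hide inhibition? Basolateral dosing would matter only if it delivered substantially more dye, and an enterocyte after a drink sees very little intact dye on its blood side. Your arrangement reproduces the relevant exposure, so limited access is part of the answer.

Nor is 500 μM sulfasalazine likely to swamp the pump, because poor entry keeps its intracellular concentration much lower. Ko-143 will show whether there is an adequate assay window. The dyes could also inhibit uptake through OATP2B1, offsetting reduced efflux. That limits mechanistic conclusions, but net absorption is what you are screening for.

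I would run it as planned. Equilibrate the monolayers in warm, buffered HBSS at pH 7.4, preincubate with Ko-143 for about 30 minutes, and add dye and drug together, matching solvent throughout. Shake gently at 37°C, keep transfers brief, and sample at 30, 60, 90 and 120 minutes with volume replacement. Check recovery and chromatographic separation from the dyes. Calculate Papp as the linear, sampling-corrected transport rate divided by area and initial donor concentration, then express it relative to vehicle within each passage.

Ko-143 should clearly increase Papp. A dye that reproducibly does so, with resistance and Lucifer yellow unchanged, deserves bidirectional testing with and without Ko-143 to establish BCRP involvement. An increase with leakage indicates barrier damage, while a decrease suggests uptake inhibition. Little change is the likeliest outcome and, provided Ko-143 works, is a sound reason to deprioritise that dye at this concentration.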